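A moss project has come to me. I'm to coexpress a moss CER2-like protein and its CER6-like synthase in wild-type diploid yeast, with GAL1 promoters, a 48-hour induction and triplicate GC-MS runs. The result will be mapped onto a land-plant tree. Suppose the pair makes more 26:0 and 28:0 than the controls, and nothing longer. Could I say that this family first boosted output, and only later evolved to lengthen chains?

That story turns "did not, in this culture" into "cannot". A protein working among borrowed components may show only part of its repertoire, and which part can vary with the way the host is grown. Seeing one effect doesn't assure me that I've seen them all.

Maize makes the danger concrete. Its pairs give just this pattern after 48 hours on galactose, so by my reasoning they would count as ancestral too. Yet they produce 30:0 when driven by GPD for 72 hours in glucose. With no known explanation, and with Arabidopsis pairs extending well enough on galactose, I can't predict moss. I can only suspect that I'd be drawing an evolutionary gain on the tree where none occurred.

All I could report is increased amount with that promoter, medium, time and host, because the regime can make an extending protein look purely quantitative. To go further, I'll put both moss genes behind GPD on high-copy plasmids and grow them in selective glucose at 30°C for 72 hours, in two wild-type diploids. I'll include empty vector, each single gene and a maize pair, which should yield 30:0. A longer moss product absent from its controls would sink the story. If none appears, the limit remains tentative until I can compare it with a moss mutant or a complementation test.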